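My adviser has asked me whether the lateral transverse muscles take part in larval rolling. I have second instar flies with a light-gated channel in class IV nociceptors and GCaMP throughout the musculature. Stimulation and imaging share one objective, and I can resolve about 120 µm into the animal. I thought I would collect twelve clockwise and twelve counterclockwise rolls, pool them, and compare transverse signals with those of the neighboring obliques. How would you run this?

Balancing directions and pooling is standard practice, but it leaves the phases unbalanced and could make working muscles look idle. A larva rolls toward its stimulated side. When the light comes through the objective, about four rolls in five present muscles contracting into the C-bend, whichever way the animal turns. The relaxing side usually lies beyond your imaging depth. Transverse muscles can look silent during entry yet may brighten near the stretched side in relaxing views, so the scarce view is essential to your question.

First, change how you evoke rolling. Activating Goro command neurons, downstream of the nociceptors, can deliver both views. If you must keep your current flies, plan on some seventy rolls for twelve relaxing examples.

Second, film at around 60 frames per second to resolve a rotation of roughly 1.6 seconds.

Third, log whether muscles are entering or leaving the bend in a different column from direction. Publish the unfiltered counts, and compare transverse with oblique muscles within each view.

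Fourth, accept activity only where a fiber gets both brighter and shorter. Follow several identifiable obliques to verify that ΔF/F grows as they approach the bend.

Fifth, find two successive moments when a middle segment's ventral midline is centered. Call the first t0 and their separation T, then plot against phase = (t − t0)/T.

Sixth, restrict onset measurements to contracting views, and never read merging into the bend as shutting off.

Before interpreting anything, confirm that matching muscles light up almost together along the body, that the wave climbs one flank dorsally and descends the other, and that reversed rolls give mirror images. If the transverse muscles stay dark, say they were undetected and name the phase.

Keep a running tally, too. The expected imbalance has a narrow evidence base, its attribution to brighter light on nearer nociceptors is unconfirmed, and Goro animals may have a different ratio.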